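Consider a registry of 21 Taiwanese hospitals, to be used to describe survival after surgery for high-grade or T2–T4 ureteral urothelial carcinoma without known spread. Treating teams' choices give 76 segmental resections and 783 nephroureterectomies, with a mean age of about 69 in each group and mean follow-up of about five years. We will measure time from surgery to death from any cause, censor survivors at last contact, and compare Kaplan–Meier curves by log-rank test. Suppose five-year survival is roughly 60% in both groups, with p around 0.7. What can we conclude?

The obvious reading is that patients fared about equally well after the two operations, with roughly three in five alive at five years. Death from any cause is an unambiguous endpoint, follow-up is long enough to support a five-year estimate, and the log-rank test gives no evidence that the curves differ.

What could undo this is how the operations were chosen. Surgeons tend to offer segmental resection for short, distal, less invasive tumours, which would flatter it, but also to patients with poor renal function or a solitary kidney, which would count against it. Similar mean ages do not show that these influences balance. That would matter greatly if we were estimating what would happen to the same patient under each operation. Our aim, however, is to describe survival among the patients who actually received each one, and selection is part of what we are describing.

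The description is less precise for the smaller group. With 76 patients, the 95% interval around five-year survival will be roughly 12 percentage points either way, against about four for nephroureterectomy, so p around 0.7 does not establish equivalence.

The descriptive reading holds. We can report that, among patients selected for each operation at these hospitals, five-year overall survival was about 60% after both segmental resection and nephroureterectomy, with no detectable difference, giving the confidence intervals and numbers at risk alongside the curves.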